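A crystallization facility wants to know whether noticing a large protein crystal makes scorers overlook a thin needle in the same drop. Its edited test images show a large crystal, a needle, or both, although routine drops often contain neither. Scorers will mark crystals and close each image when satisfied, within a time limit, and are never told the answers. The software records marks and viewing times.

Let a and b be the probabilities of marking the large crystal and the needle when each appears alone. Independent detection predicts finding both with probability ab. If the observed probability is d, the subsequent search miss effect for that scorer is S = ab − d.

Each probability depends on when the scorer stops. Suppose we announce that every image contains a crystal. Scorers who would have given up now continue until a first find, raising b by some amount g. Take a as already near its ceiling. In paired images the large crystal usually satisfies the promise quickly, so d hardly moves. Then

S′ ≈ a(b + g) − d = S + ag.

Nearly the whole baseline gain enters the estimate, with no worsening on paired images. Experience is unlikely to erase this dependence on wording, because without feedback a missed lone needle looks like an empty drop.

Therefore announce "zero, one or two crystals," permit closing unmarked images, and add crystal-free drops. Report the wording alongside a, b and d. The size of g is uncertain here, so check in a pilot whether lone-needle misses pile up at the deadline, which suggests an inflated baseline.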